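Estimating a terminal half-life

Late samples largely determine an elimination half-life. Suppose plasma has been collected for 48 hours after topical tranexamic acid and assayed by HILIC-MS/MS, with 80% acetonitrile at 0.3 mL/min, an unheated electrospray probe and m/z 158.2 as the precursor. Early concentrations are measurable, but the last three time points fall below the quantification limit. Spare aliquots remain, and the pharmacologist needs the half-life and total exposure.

Most analysts would first turn up the nebulizing gas and reinject. Here that can erase [M+H]⁺ by shifting signal into the acetonitrile adduct. Instead, scan the eluting peak for both 158.2 and 199.3. If the latter dominates under strong drying, reassay using 199.3 → 95.1, normalized to the labeled standard's adduct. The limit may fall severalfold, bringing the tail into range. Because that gain is not established across instruments, extend the calibration downward and demonstrate accuracy within ±20% and CV at most 20% there before fitting the terminal slope.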